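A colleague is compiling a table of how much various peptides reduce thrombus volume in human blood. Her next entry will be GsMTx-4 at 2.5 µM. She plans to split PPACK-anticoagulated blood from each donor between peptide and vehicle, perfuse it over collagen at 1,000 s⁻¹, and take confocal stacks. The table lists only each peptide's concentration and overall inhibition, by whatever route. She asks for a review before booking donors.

The plan is sound, and vehicle is the right comparator.

This experiment needs more arms when its result is to be assigned to mechanosensitive channels. GsMTx-4 diminishes calcium responses through P2X1 by roughly 40% in washed platelets, and that ATP-gated channel supports thrombus growth. Some of the peptide's effect in blood could therefore involve P2X1. Anyone claiming independence from that channel must also run 1 µM NF449, its antagonist, alone and with the peptide.

Her table makes no such claim. It records overall inhibition, so action at every target belongs in the answer. Any reduction that comes through P2X1 is a real part of what the peptide does. Adding NF449 would double the runs to answer a question she is not asking.

She should proceed as follows.

1. Divide each fresh donation into two portions, adding 2.5 µM GsMTx-4 to one and the same volume of vehicle to the other. Each donor then serves as their own control.

2. Label and incubate the portions identically, and alternate the running order between donors so that time since collection does not bias the result.

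3. Perfuse both over the same batch of collagen at 1,000 s⁻¹, for the duration used for the other peptides. This keeps the entries comparable.

4. Image preselected positions and apply one thresholding rule, ideally without knowing the treatment. Average the fields to get one volume per donor for each condition.

5. Calculate 100 × (vehicle volume − peptide volume)/vehicle volume for each donor, then summarise across donors with a confidence interval.

6. Enter the result as the overall reduction in thrombus volume by 2.5 µM GsMTx-4 relative to vehicle, with the anticoagulant, surface and shear in the legend.

She can book the donors and run the two arms as planned.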